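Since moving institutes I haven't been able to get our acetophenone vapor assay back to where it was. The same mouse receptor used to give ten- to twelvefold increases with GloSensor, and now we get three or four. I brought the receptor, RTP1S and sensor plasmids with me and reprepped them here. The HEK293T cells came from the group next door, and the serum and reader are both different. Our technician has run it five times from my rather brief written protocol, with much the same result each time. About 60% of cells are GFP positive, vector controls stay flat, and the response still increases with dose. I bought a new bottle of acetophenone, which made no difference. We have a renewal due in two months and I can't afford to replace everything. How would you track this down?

I'd suspect the cells first. HEK293T stocks vary in how well they express odorant receptors, and if your old line was Hana3A, you've also lost its extra accessory proteins. Ask your former lab now for a vial and some serum.

Also ask your technician how much medium stays in the wells during exposure. A thin layer can weaken the response despite the shorter diffusion path, possibly through drying or reduced substrate. If it's under 50 µL in a 96-well plate, test 50 µL alongside it and write the better volume into the protocol.

Meanwhile, run one plate alongside your technician, including liquid acetophenone and 10 µM forskolin, and compare raw counts with your old files.

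- If your wells do better, the protocol is missing something. Check DNA ratios, loading time, temperature, well volume and vapor equilibration.
- If liquid dosing restores the large response, check chamber geometry and sealing, especially if exposure happens inside the new reader.
- If forskolin's fold response has also fallen, subtract cell-free background and check for detector saturation, then try another reader.
- If baseline has risen relative to vector controls, serum or stray odorant may be activating the receptor. Load in serum-free buffer away from the acetophenone.
- If forskolin is strong but both odorant routes are weak, suspect receptor expression. Sequence the new preps and titrate RTP1S.

Once the old cells have recovered, test both lines in both sera on one plate, and replace only what restores the response. That should take three to four weeks. Keep collecting data meanwhile, because a reproducible, dose-dependent three- to fourfold response with flat controls is usable for the renewal.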